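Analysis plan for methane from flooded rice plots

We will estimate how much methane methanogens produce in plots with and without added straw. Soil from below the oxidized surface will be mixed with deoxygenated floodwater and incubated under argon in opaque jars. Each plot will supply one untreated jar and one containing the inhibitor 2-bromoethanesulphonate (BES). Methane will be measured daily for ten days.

For each plot, we will fit methane accumulation against time and estimate methanogenesis as the untreated slope minus the BES slope, per gram of dry soil. We will compare these estimates between straw treatments, noting that incomplete inhibition would lower them.

This calculation becomes unreliable in lit, oxygen-bearing water, where BES can provoke extra methane production that hides inhibition and makes separate evidence of methanogen activity necessary. Our jars hold anoxic soil and admit no light. We will therefore use the conventional subtraction without additional controls for stimulation.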